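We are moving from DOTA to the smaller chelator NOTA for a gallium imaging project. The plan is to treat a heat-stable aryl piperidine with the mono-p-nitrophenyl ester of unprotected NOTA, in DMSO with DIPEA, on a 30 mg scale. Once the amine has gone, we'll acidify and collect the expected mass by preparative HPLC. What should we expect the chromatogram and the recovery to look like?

Your signal to stop is the loss of a reactant, whereas your collection rule accepts a single product mass. Between those two lies any material that has coupled but still carries something extra. Wherever such forms exist, purification separates them from the target, and recovery falls short of the amount that actually coupled.

This can happen with unprotected DOTA-p-nitrophenyl ester, whose conjugates may bear up to three additional nitrophenyl groups, presumably as esters of the free acids. Your conjugate will have two free acids, so I would suspect up to two later peaks and a correspondingly reduced recovery. The origin of the DOTA adducts is unknown, however, so I can't promise that NOTA does the same, or say how much.

Before adding acid, search the LC-MS data at your product's mass plus 121.02 and plus 242.04. If neither appears, purify as planned. For DOTA, the remedy is to stir the reaction mixture at 70 °C for about 3 hours, which turns the adducts into product. If you find the NOTA equivalents, try that on an aliquot with its base still present. The heavier peaks should shrink and the target should grow, without signs of decomposition. If they do, heat the remainder the same way before HPLC.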